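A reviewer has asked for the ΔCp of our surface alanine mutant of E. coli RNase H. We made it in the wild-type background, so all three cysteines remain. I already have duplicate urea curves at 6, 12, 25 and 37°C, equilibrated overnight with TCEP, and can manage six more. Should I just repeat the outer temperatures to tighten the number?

Put those six melts into duplicates at 17, 31 and 44°C, assuming the warmest still gives soluble protein and a folded baseline. You currently have only two temperatures in the range that is dependable for the parent enzyme.

In wild-type RNase H, apparent stability holds roughly constant below 15°C when it ought to drop. One cysteine is needed for this, and your TCEP and long incubation will not remove it. If the mutant inherits the behavior, repeating 6°C would merely give you a more precise underestimate of ΔCp.

Fit the five temperatures from 17°C upward to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], where T is absolute temperature and ΔHs is the enthalpy at the most stable temperature, Ts. Then overlay the 6 and 12°C values. A mutation could alter the plateau, whose cause remains unsettled, so include them if they match within replicate and extrapolation uncertainty. If they sit systematically above the curve, show them as excluded.

Send the reviewer the residuals, an interval from bootstrapping within temperatures, and ΔCp under each cutoff.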